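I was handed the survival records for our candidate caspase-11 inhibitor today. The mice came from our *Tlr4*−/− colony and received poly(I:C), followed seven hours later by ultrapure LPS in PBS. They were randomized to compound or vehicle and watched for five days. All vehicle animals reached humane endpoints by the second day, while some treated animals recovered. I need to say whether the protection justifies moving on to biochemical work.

My first question is whether blocking TLR4 could explain the benefit. That happens when primed wild-type mice receive a moderate challenge, typically one chosen because most caspase-11 knockouts survive it. Poly(I:C) induces caspase-11, but death can still need TLR4 as well, so an antagonist of either would rescue the animals. In that case I would have to raise the challenge until primed *Tlr4*−/− mice succumbed.

These animals already lack TLR4, though, and the vehicle group reached endpoint anyway. The challenge is therefore lethal without that receptor, and the compound had no TLR4 to block. I have no reason to spend mice on another titration. Five days also takes me well past the time when the controls succumbed.

I will do the usual analysis, plotting Kaplan–Meier curves, counting humane euthanasia as an event and comparing the groups by log-rank test. If the benefit holds up, I will recommend the enzyme assays. Those will address whether the compound acts on caspase-11 itself, since a downstream target such as gasdermin D could also give protection.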